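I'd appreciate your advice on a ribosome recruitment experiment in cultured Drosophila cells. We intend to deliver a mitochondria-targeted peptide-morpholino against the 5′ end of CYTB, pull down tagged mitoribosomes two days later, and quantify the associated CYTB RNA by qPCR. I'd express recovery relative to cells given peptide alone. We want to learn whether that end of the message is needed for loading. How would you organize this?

Save input RNA from every lysate. A smaller pull-down signal could mean that less message exists, even if loading is normal. In one human line, a 5′ morpholino rapidly depletes COX1 mRNA. COX1 stands out among targets there, so treat this as something to check for with fly CYTB.

First titrate the conjugate and confirm by metabolic labeling that CYTB synthesis falls. Add an internal-site conjugate and verify that it spares synthesis, as the human COX1 targeting window may not transfer.

Then harvest as soon as the block is evident. Measure DNase-treated input and bound RNA with primers outside the oligo sites, including nuclear and untargeted mitochondrial references for the input. As a first correction, try dividing the bound fold change by the input fold change. A ratio near one suggests that depletion could account for the lower recovery.

Labs disagree on how ribosome inhibitors affect transcript levels, so pilot any drug control in your cells. Its failure to lower RNA wouldn't alone indicate an artifact.

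If other transcripts fall, check toxicity and mitochondrial DNA. If they hold, go ahead and report abundance and corrected loading together.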